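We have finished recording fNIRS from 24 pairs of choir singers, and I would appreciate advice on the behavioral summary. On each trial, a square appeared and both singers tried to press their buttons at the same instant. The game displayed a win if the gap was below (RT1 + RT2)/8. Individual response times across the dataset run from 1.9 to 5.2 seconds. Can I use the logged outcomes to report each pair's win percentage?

Keep the logged outcomes and report wins as a percentage of each pair's trials. The conventional rule becomes a concern when both players fire off immediate reactions, which match closely without any coordination. Your fastest press took 1.9 seconds, far longer than a simple reaction, so your singers were not racing. A penalty on responses under 1.6 seconds would leave every outcome unchanged.

Findings with this game vary among labs and may not transfer to yours, so plot the raw gaps beside the percentages as a routine check.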